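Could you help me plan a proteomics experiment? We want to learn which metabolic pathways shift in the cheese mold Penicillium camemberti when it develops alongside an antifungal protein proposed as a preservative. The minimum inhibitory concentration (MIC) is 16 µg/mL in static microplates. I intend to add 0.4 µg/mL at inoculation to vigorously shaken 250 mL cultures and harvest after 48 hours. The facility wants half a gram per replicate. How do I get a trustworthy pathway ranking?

Settle the dose before booking the facility, because your MIC/40 could leave you without samples. Shaken cultures can fail to grow at about MIC/60 and lose around nineteen twentieths of their mass at half that, even when given richer medium and more conidia. Evidence beyond one protein and fungus is lacking, so measure the effect in yours.

1. Reproduce your intended flasks, volume, shaking, medium, inoculum and 48-hour harvest. Test zero protein and successive halvings from 1 to about 0.016 µg/mL. Continue in either direction until you bracket partial growth.
2. Weigh the mycelium and take a dose that gives repeatable inhibition and enough material. Empty flasks call for less protein.
3. Divide 0.5 g by the treated yield per flask and round up to get flasks per replicate.
4. Confirm that the main run's treated-to-control mass ratio resembles the pilot's. If growth is badly stunted, highly ranked pathways may partly reflect delayed development.

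A short treatment of pregrown mycelium is the alternative if your interest turns to the first hours of the response.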